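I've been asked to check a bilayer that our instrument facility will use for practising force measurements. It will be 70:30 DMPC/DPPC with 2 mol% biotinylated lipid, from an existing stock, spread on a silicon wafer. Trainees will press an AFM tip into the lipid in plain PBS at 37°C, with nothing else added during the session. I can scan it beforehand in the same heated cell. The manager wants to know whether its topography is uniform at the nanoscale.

The essential step is to scan the bare bilayer on its wafer, in PBS at 37°C, because that is exactly what the trainees will probe.

The recipe does make me pause. On limited imaging, this mixture looks uniform when bare and then shows features under 300 nm across after neutravidin is attached. Nobody knows whether those are gel domains or protein clusters. If the facility were going to coat the bilayer, a scan of the lipid alone wouldn't establish the state of the final surface. I would need images before and after coupling, and any claim of comparable mobility would need a coated fluid reference.

But these sessions involve only lipid and buffer. The biotin is there because it is in the stock, and nothing will be bound to it. The support and temperature also stay the same between my check and their use. Whatever causes the features after coupling, there is no coupling step here, so the bare lipid is the finished surface.

My procedure can be the ordinary one.

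1. I'll form the bilayer on the wafer, rinse away loose vesicles and keep it submerged.
2. I'll let the fluid cell settle at 37°C, since an image taken while it is cooler could show a different state.
3. I'll confirm that a bilayer is present, because an uncovered wafer also looks flat.
4. I'll scan 3 µm × 3 µm fields at separate positions, using gentle force and looking for holes, adhering vesicles and patches of different height.
5. I'll save the images with the composition, support, buffer and temperature.

There is no bound protein to photobleach, and adding some would only characterize a surface that nobody intends to use. If the fields are continuous and featureless, I'll tell the manager that the bilayer is uniform by AFM under the session conditions and release it for training.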